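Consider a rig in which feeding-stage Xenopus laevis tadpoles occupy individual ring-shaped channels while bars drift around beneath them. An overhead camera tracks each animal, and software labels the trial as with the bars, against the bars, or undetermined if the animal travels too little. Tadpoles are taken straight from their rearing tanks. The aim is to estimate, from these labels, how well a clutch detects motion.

Most people would first divide the trials labeled "with" by all trials and call that visual performance. However, that label requires two events.

Let s be the probability that an animal swims enough to receive a direction, and let p be the probability that such a swimmer goes with the bars. Of N animals, about Ns are scorable and Nsp follow, so the observed fraction is F = s × p.

Evidence of vision lies in p, which is about one half for random circling. Satiety lowers s. Suppose p is 0.85 and s is 0.5. Then F is about 0.43, a value that active blind animals could produce. Dividing by s gives p for the swimmers, but uses only half the animals. Better tracking cannot recover a direction from a stationary tadpole.

The remedy is to raise s before recording. Keep every group in clean, food-free medium for 24 hours, run the channels without food, and then feed promptly. Feeding beforehand belongs to avoidance training. The algebra does not fix the duration, which comes from practice, so verify in a pilot that s is high and the animals stay well.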